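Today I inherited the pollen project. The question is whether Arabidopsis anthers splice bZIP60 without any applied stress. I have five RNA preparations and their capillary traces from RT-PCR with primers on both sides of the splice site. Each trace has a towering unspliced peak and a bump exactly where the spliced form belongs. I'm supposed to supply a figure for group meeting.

Five matching bumps don't convince me, because unspliced template can reproducibly give that product, probably when polymerase crosses the double hairpin. I need a template that cannot have been spliced. I'll rerun everything beside genomic DNA replicates at similar unspliced input, subtract their bump, and accept only signals three standard deviations above their mean. That towering peak also worries me. If dilutions show it saturates whenever the bump is measurable, I'll drop percentages, calibrate with in vitro transcribed spliced RNA, and plot copies per microgram minus the genomic background.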